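Cells remain shaped by their last meals after the food has been taken away. Safety testing of probiotic E. coli shows how much this can matter. A strain that blood serum kills after growth in rich broth may multiply in serum after growth in minimal medium, although both cultures are washed first. The mechanism is unknown. The general point is that a standard challenge can return opposite answers, depending on an earlier choice made for convenience.

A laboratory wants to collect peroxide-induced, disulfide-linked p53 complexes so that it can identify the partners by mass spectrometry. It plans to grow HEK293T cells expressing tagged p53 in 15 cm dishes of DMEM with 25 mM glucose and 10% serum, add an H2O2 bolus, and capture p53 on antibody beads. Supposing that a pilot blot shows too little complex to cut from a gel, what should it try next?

Routine DMEM is this laboratory's rich broth, and peroxide is its serum challenge. More dishes would only supply more cells in the same unresponsive state. After high-glucose growth, a bolus produces hardly any p53 complexes, probably because glucose supports the NADPH-dependent systems that break disulfides. The laboratory could spend its budget on scaling up and still miss the partners.

The next pilot should use cells both cultured and treated in 5.6 mM glucose. Limited blot evidence puts the resulting yield near that from diamide, a strong thiol oxidant. Withdrawing the medium only during exposure fails to restore it. Compare overnight with several days of adaptation, because the time needed is unsettled, and block thiols with 100 mM N-ethylmaleimide for five minutes at 37°C before lysis. Then scale up the better condition, including untreated low-glucose cells so that partners linked by glucose limitation alone can be recognised.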